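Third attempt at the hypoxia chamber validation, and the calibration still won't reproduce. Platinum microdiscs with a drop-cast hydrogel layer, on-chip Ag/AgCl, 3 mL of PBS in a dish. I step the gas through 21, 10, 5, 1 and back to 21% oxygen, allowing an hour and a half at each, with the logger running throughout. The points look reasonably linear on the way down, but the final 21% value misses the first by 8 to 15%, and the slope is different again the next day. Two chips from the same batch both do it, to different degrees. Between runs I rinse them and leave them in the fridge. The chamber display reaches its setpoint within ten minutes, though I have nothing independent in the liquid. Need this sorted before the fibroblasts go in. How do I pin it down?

I'd suspect sensor drift first, from the on-chip reference degrading under continuous logging, the pulsing itself, or the gel re-equilibrating after the fridge. Check whether the final value is high: frequent pulsing can raise the current under thick pHEMA, by different amounts on each chip, and your gel may do likewise. Temperature, evaporation and slow equilibration of the liquid come next.

Soak both chips overnight in PBS at working temperature, then hold them at 21%, humidified, for a full run. Log one continuously and the other briefly each hour, then swap. If only the continuously logged chip drifts, limit the total pulses, say to one at the end of each step, and use an external reference and separate counter. If both drift, check the liquid temperature and weigh the dish for evaporation, then try the external reference.

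If neither drifts, repeat your steps. A final value that is low and still climbing means lag, so stir or use shallower liquid. Store the chips in PBS and take a fresh air point daily.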